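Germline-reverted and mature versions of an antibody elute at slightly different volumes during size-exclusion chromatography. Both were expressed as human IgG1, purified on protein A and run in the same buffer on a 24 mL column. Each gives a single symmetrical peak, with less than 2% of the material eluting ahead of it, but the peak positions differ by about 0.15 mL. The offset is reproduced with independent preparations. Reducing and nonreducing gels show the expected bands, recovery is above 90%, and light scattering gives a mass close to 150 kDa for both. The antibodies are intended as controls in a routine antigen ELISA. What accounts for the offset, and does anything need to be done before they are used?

The offset most likely reflects slightly different weak interactions with the column matrix, and nothing needs to be done about it. Both antibodies are ready to use.

Somatic mutations alter the surface charge and hydrophobicity of the variable domains, so one antibody can be retained a little longer than another of the same mass. Small differences in shape or flexibility may also contribute. A shift of 0.15 mL is about 0.6% of the column volume and is ordinary for IgGs with different variable regions. Its reproducibility across preparations fits an intrinsic property of the two sequences.

Light scattering measures mass independently of elution position and shows that both are monomeric. The symmetrical peaks, low aggregate content, expected bands and high recovery give no reason to suspect degradation, misassembly or appreciable loss on the column.

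For the ELISA, determine each concentration from A280 using its own calculated extinction coefficient, since reversion can change the tryptophan and tyrosine content. A threefold dilution series from about 10 µg/mL, detected with the same anti-human Fc secondary, is a reasonable starting point. The germline version may need a higher starting concentration, around 100 µg/mL, and weak or absent binding would be a common consequence of reversion. Keep each elution volume as the reference for future batches of that antibody.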